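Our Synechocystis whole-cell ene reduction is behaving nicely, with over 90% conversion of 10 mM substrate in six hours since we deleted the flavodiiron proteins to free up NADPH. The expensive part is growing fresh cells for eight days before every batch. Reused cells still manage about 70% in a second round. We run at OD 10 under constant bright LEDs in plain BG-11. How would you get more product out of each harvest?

I would keep each harvest working longer by feeding substrate, with gentler light and a recovery period between rounds. Without flavodiiron proteins, the cells lack a major electron safety valve, so bright light after the substrate runs out is a likely cause of lost activity.

Start at 5 mM and feed about 1 to 1.5 mM per hour, adjusting to measured consumption. Dim the lights as soon as feeding ends. Then wash the cells and rest them overnight in fresh BG-11 with 10 mM bicarbonate and 20 mM HEPES at pH 8, under 30 to 50 µmol photons per square metre per second.

Split one harvest to compare this with your current routine and with half the light, scoring total product per gram of cells. If activity still falls, let the pattern guide you:

- If preincubating fresh cells with product slows them, or feeding brings an early stall, try a biocompatible organic overlay or adsorbent resin to reduce chemical exposure.
- If oxygen evolution recovers but conversion does not, check reductase activity in lysate and reinduce during recovery, if your promoter allows.
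- If handling loses cells, thin alginate films make reuse easier, at some cost in rate.

You can also avoid most of the eight-day wait by harvesting half of a continuously maintained culture every two to three days and refilling it.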